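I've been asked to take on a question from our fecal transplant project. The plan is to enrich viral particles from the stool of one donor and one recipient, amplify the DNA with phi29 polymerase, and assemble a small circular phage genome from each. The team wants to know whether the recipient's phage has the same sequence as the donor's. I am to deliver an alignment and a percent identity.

Does amplification threaten this answer? It would worry me if I were reporting abundance. Enriched stool can give around nine-tenths Microviridae reads after either phi29 or single-primer (SISPA) amplification. With so few donors compared, and labs getting different results, I'd have to check my extracts by qPCR before and after amplifying.

But I'm delivering a sequence comparison, and overrepresenting a genome doesn't change its consensus. Phi29 also tends to recover complete circular genomes well. I'll amplify as planned, confirm good coverage in both assemblies and align them.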